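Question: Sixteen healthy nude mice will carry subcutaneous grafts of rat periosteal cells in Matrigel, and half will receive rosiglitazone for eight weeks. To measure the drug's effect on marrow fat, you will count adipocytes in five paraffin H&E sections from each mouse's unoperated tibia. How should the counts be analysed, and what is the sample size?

Model answer: Counting cells by their empty outlines can mislead when something else in the tissue leaves similar holes. Inside Matrigel grafts, vacuoles that are probably residual gel mimic fat, and infiltrates can mimic marrow, so both need identifying first.

These sections, however, come from an intact tibia, where no gel was placed. This is native marrow, in which counting smooth, rounded adipocyte profiles on H&E is standard practice.

Proceed with the ordinary counts. Score the same anatomical region blind, divide by marrow area, and average the five sections for each animal. Compare the groups with the mouse as the unit, giving eight replicates per group.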